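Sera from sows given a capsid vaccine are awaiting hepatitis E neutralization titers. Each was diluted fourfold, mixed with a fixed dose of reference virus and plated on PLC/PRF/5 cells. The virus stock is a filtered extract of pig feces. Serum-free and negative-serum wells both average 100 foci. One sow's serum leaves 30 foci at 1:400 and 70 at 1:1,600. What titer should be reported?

Foci reflect anti-capsid neutralization only when antibodies can reach the capsid. Membrane prevents this in culture supernatant stocks, including ORF3-null virus released by PLC/PRF/5 cells. This stock comes from feces, where the virus is shed naked, and the cells serve only as the readout. No detergent step is needed, so the ordinary calculation applies.

Neutralization equals one minus the ratio of test to control foci, giving 70% and 30%. The 50% point lies halfway between the dilutions on a logarithmic scale. Report √(400 × 1,600) = 800.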